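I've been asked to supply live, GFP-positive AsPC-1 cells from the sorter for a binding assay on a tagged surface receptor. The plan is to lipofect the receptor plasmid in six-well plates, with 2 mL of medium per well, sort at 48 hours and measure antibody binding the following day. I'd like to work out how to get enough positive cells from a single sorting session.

The sorter can only collect what survives. Plasmid lipofection can kill more than half of a sensitive cancer line in two days, much of it by caspase-dependent apoptosis. If I aspirate the medium and gate on live cells, I could miss that loss entirely. Adding plates would just repeat it at greater cost.

The pan-caspase inhibitor Q-VD-OPh helps in AsPC-1, and I'm not studying a caspase-dependent process, so it goes into the protocol.

First I'll make a 50 mM stock in DMSO. The volume to add is final concentration times well volume divided by stock concentration. For 100 µM, that is 100 µM × 2,000 µL ÷ 50,000 µM, or 4 µL per well, giving 0.2% DMSO.

I'll add it, wait 20 minutes and then add the complexes. It has to stay for all 48 hours, so any fresh medium gets the same dose. A transfected control will receive 4 µL of plain DMSO, and an untransfected well will set the fluorescence gate and baseline viability.

At harvest, I'll save each well's medium and combine it with the cells I detach. Then I'll take a total count and measure dye exclusion and GFP. My yield is the total count times the viable fraction times the GFP-positive fraction of viable cells. I'll use that number, allowing for sorting losses, to decide how many assay wells to fill. The roughly threefold gain in expressing fraction applies to HeLa under the microscope, so I won't promise that figure for these cells.

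After sorting, I'll wash twice and plate in ordinary medium. The benefit lasts through at least day four after transfection, which covers our assay on day three. Growing them for weeks would call for a separate growth check. For this job, I'll order the inhibitor and treat every production well.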